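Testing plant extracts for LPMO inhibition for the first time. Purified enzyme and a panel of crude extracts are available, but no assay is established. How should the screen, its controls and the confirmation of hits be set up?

I'd screen on the real polysaccharide and measure oxidized products by HPAEC-PAD. The faster 2,6-dimethoxyphenol plate assay is useful for large panels, but plant antioxidants suppress its colour and produce false hits.

For a cellulose-active enzyme, start with 1 µM copper-loaded LPMO, 0.2% phosphoric acid swollen cellulose and 1 mM fresh ascorbate in 50 mM Bis-Tris, pH 6.5, shaken at 30 °C. Use beta-chitin for a chitin-active one. Run a time course first, choose a point in the linear range, and stop reactions by filtration. Test extracts in triplicate at 0.01, 0.1 and 1 mg/mL, keeping solvent constant at about 1%.

This slow assay can miss inhibitors of copper reduction, because each reduction supports many cleavages. To catch those, also screen with about 100 µM ascorbate and 50 µM peroxide, diluting the enzyme until you can measure initial rates. Inhibition that grows as ascorbate falls suggests slowed reduction.

Include solvent-only, no-enzyme and no-reductant controls, with EDTA as a positive inhibition control. Each extract needs its own no-enzyme blank and an enzyme reaction without ascorbate, since phenolics can fuel LPMOs. Also spike extract into finished, filtered digest to reveal interference with detection or product degradation.

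Retest anything giving over 50% inhibition as a dose response from a fresh extraction. Loss of inhibition after PVPP treatment or adding BSA suggests tannins, while rescue by copper suggests chelation. Loss after heating or protease treatment points to a protein. Repeat with small, repeated peroxide additions to check whether the extract merely limits peroxide supply, and counterscreen against an unrelated enzyme. Fractionate the surviving hits, following activity at each step.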